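Can a protein look pure and be partly useless? Cells making antibody Fab fragments should pair a heavy chain with a light one, yet some heavy chains pair with themselves. These dimers match Fab in size and gel pattern but don't bind antigen, so active concentration is overestimated. A measurement on which two things agree cannot tell you how much of either you have.

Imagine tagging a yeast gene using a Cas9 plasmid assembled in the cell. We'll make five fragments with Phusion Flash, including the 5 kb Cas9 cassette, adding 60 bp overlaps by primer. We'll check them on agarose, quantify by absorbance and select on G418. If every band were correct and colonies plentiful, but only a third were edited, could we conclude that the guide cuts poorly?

That conclusion assumes that DNA of the expected size is working DNA, although a defective relative could share its band. The complete cassette is our Fab. Our dimer is a cassette short of one overlap, a difference of about 1% that neither gel nor absorbance reveals. Yeast can circularize the marker and origin without it, so we might condemn a good guide in cells that never had Cas9.

So no, we couldn't. Long products from an accurate polymerase probably can have incomplete ends, by a mechanism still unknown, and this may spoil more assemblies than miscopied bases. Run PCR across the plasmid junctions in unedited colonies, looking for repeated loss around Cas9. Better, before transforming, re-amplify each purified, diluted fragment with 20-base primers at its very ends, beside a no-template control and an assembled plasmid. If the plasmid passes and the cassette fails, remake it with PrimeSTAR GXL despite the higher error rate, retest, and transform about 50 fmol of each fragment.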